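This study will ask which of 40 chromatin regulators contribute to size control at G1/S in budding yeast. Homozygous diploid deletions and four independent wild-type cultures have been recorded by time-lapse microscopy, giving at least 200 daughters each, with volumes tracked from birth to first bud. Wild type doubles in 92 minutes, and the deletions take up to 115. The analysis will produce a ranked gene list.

The primary outcome will be G1 duration at matched birth size. We will split the overlap of the central 80% of mutant and wild-type birth sizes into ten equally wide bins and average the differences in median minutes, mutant minus wild type. Volume gain will serve only as corroboration, because its logarithmic measure equals growth rate multiplied by duration. At these doubling times, size-matched duration is nearly independent of growth rate, which we will verify in wild type by varying the carbon source. Ranking on gain would therefore misclassify slow growers as inhibitor mutants and could miss delayed strains.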